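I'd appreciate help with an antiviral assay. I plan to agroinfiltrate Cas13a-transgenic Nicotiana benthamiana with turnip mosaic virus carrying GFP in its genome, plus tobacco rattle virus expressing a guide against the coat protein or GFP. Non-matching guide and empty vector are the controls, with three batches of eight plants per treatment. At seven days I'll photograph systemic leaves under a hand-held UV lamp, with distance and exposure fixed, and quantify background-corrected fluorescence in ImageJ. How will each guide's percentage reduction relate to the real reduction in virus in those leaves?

For both guides, the percentage drop in fluorescence should be a reasonable, approximate measure of the drop in virus in those leaves.

Turnip mosaic virus has a single RNA genome that is translated as a polyprotein, so GFP is made along with the viral proteins. Cutting within either the GFP or the coat protein sequence disables that same RNA. The GFP guide therefore cannot simply switch off the reporter while leaving the genome intact. Variants that have lost the insert would escape that guide and be invisible, but they would have to arise and dominate the systemic infection, which is unlikely within one seven-day infection.

Fixed distance and exposure, with background correction, make the treatments comparable, provided you use matched leaves and unsaturated images. Calculate each reduction against the non-matching guide, and use the empty vector to check for nonspecific effects. The signal combines infected area with accumulated GFP, so a 50% reduction means roughly half as much virus, although a difference of a few points between guides would mean little.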